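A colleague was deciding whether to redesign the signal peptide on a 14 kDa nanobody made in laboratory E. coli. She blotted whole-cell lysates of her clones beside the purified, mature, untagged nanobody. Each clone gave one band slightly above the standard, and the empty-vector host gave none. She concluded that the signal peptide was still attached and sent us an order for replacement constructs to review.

Ordering now could mean replacing constructs that already work. Lysate itself can slow a small protein, so a fully processed nanobody might run above its purified twin. That effect is thinly documented and needs checking here.

The original blot needed purified nanobody mixed into empty-vector lysate before sample buffer was added. Run that mixture between the pure standard and the clones, matching cell loads and band intensities, and retain the unspiked control. If the clones align with the mixture, their position gives no reason to redesign. If they remain higher, investigate processing.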